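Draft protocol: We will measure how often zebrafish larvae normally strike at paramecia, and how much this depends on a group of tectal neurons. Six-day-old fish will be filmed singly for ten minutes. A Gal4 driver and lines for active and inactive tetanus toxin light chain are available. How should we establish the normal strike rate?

Comments: The convenient reference would be the inactive line, but those fish are treated animals too. Whenever a sham nudges the outcome in the treatment's direction, the gap between them narrows. In mouse pain research, for example, a saline injection itself activates some of the neurons being counted.

Here the sham is the inactive protein. If it hampers hunting, you will underestimate both the normal rate and the total deficit. In fly larvae it can weaken attraction to a level between non-expressing and silenced animals, possibly by indirect toxicity. Whether fish are affected needs checking, as follows.

1. Raise fish expressing neither toxin, including driver-only fish, alongside both toxin groups in a matched background.
2. Film all groups in the same sessions, at equal prey density.
3. Estimate each pairwise difference with a confidence interval.
4. Take the normal rate from the non-expressing fish, and regard the inactive-toxin rate as potentially too low unless it matches theirs within a narrow interval.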